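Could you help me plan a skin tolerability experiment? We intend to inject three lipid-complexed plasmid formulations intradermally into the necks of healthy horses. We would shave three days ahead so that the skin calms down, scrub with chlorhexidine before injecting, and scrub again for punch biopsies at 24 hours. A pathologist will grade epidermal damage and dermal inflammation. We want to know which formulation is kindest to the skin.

The most important thing to plan for is ulcerated controls. Shaving plus scrubbing produces microscopic epidermal ulcers in horse skin without any injection. Saline sites show them even when shaved days before biopsy, and a neck that looks calm is no assurance of an intact epidermis.

Since the epidermis matters to you, I would proceed as follows.

1. Run your exact schedule in two or three horses without injecting. Biopsy patches that are untouched, shaved only, clipped and scrubbed, and shaved and scrubbed. Have the H&E sections read blind.
2. If ulcers appear, first try postponing the shave until immediately before biopsy, or try gentler antisepsis if they follow scrubbing. Both remedies are unproven, and which step does the harm is unsettled, so examine sections from the revised routine too.
3. In the main experiment, give every horse a contralateral saline site with identical preparation, including any lidocaine. Sample prepared but uninjected skin as well.
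4. Add horses that receive only vehicle. In animals given DNA, even saline sites can contain extra cytokine-positive dermal cells.
5. Stain for calprotectin and count positive cells in five random fields of papillary dermis and five of reticular dermis. Compare treated and saline sites within each horse. This reveals differences that H&E grades miss, especially in the reticular layer, though not for every formulation. Expect mainly lymphoid perivascular dermatitis at injected sites, saline included, but do not write infiltrates off as background. The cationic lipid SAINT-18 by itself attracts more myeloid cells than saline.
6. Charge a formulation with ulceration only if its sites are worse than the matching controls.

If both are ulcerated to a similar degree, an epidermal effect may be hidden. In that event, report epidermal tolerability as unresolved and compare the formulations on their dermal response alone.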